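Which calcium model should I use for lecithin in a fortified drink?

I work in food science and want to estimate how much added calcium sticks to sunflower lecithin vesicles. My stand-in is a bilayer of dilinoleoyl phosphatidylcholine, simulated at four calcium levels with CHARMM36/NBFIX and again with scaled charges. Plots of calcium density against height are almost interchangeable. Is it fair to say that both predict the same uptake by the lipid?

You can't tell from height alone. The headgroup zone is wet, and an ion can sit there with its water shell intact. NBFIX discourages the final approach to oxygen, so it can give much less binding with hardly any change in your plot.

Try this on the existing trajectories. Make a selection, updated every frame with periodic boundaries, of calcium within 0.325 nm of phosphate or ester carbonyl oxygens. Check that radius against the first dip in each calcium–oxygen radial distribution function. Selecting ions ensures that one bridging three lipids counts only once. Divide the average selection size by the lipid total for both leaflets.

Graph this against the concentration left in solution, estimated by multiplying the calcium-to-water ratio midway between membrane images by 55.5 M. Make sure contacts form and break many times.

For your lipid, expect NBFIX to underbind substantially and scaled charges to come nearer experimental phosphatidylcholine isotherms. If you later add phosphatidylserine, select its carboxylate oxygens as well and repeat the comparison, because the ranking can change.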